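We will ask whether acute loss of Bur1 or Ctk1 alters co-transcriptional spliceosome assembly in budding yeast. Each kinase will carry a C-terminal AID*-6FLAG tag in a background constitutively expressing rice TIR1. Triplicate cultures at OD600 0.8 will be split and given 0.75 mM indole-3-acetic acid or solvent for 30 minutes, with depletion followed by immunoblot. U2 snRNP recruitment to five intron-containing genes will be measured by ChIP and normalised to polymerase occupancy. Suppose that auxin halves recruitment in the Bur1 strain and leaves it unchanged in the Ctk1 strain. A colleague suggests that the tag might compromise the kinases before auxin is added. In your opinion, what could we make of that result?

I'll start with the kinase. A C-terminal tag can reduce activity, and constitutive TIR1 can cause some degradation without auxin. But both halves of each split culture inherit that handicap, so it cannot itself produce a twofold difference between them. It could sensitise the Bur1 strain, or hide a Ctk1 effect if Ctk1 were already almost inactive. That would take severe impairment, which should be conspicuous: Bur1 is essential, and cells lacking Ctk1 grow poorly. With near-parental growth and a clear starting FLAG band, I'd consider it unlikely.

Next I follow the auxin, which at 0.75 mM can also affect growth signalling and transcription. However, the Ctk1 strain receives the same dose in the same TIR1 background without losing recruitment, which argues against a general auxin effect. Once the kinase is degraded, what remains is the phosphate it already placed. Thirty minutes allows many rounds of transcription and phosphate turnover, so little should persist if depletion is prompt. Reprobing the extracts for Ser2 phosphorylation would show whether Ctk1 was active beforehand and lost its activity afterwards.

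Finally, U2 is crosslinked near the nascent transcript, recovered with the DNA and divided by the polymerase signal. That division accounts for simply having fewer transcripts. To create the whole effect artificially, polymerase recovery would have to double relative to its true occupancy, which is unlikely with a phosphorylation-independent target such as Rpb3.

I would therefore take the result largely at face value, provided the blots show good depletion. Acute Bur1 loss halves U2 recruitment per polymerase at these five genes, whereas acute Ctk1 depletion has no detectable effect on that step. Your colleague's concern doesn't overturn this. The result leaves open whether Bur1 acts directly or through elongation factors, and whether Ctk1 matters later in assembly.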